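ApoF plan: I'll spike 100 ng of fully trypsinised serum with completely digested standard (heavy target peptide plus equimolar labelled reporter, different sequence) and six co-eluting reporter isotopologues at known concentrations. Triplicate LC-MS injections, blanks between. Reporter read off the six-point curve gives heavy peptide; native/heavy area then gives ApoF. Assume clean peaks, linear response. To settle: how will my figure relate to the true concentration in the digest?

Your calculation has three links: reporter against its isotopologues, reporter to heavy peptide by stoichiometry, and heavy peptide against native. The natural worry is that the reporter has a different sequence from the target and could ionise several times more or less efficiently. That would matter if you read the target's area directly off the reporter curve, but you never do. The reporter is compared with chemically equivalent, co-eluting versions of itself, so ionisation efficiency and matrix suppression cancel. The same holds for native against heavy target. Only a molar amount passes between the two sequences, so their response difference contributes no bias.

The one-to-one link would fail if the reporter and heavy peptide were released unequally, or if one were selectively lost before mixing with the serum digest. Losing 10% of the heavy peptide alone, for example, would make your result about 11% high. Complete digestion removes the main cause of such an imbalance, and nothing you describe suggests selective loss. Once the standard is mixed in, losses affect native and heavy peptide alike and leave their ratio intact.

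With clean peaks and a linear response, your figure should match the true concentration of the ApoF target peptide in the digest, within ordinary measurement error and the accuracy of the isotopologue concentrations, with no built-in bias in either direction. Multiply the reporter-derived amount of heavy peptide by the native/heavy area ratio, then divide by the original volume of digest represented. For a unique peptide occurring once per protein, that is also the molar concentration of digested ApoF.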